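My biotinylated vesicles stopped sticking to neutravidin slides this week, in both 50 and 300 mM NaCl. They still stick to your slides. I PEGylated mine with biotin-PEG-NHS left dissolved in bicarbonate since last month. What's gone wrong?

Your biotin-PEG-NHS has almost certainly hydrolyzed. NHS esters last minutes to hours in bicarbonate, so after a month nothing is left to couple to the aminosilane, and neutravidin has no biotin to hold. Binding on the other slides shows that your vesicles are fine.

Discard the solution and make a new batch of slides:

1. Clean and aminosilanize fresh glass as usual.
2. Let the PEG powders reach room temperature before opening, so moisture doesn't condense on them.
3. For each slide and coverslip pair, dissolve about 8 mg mPEG-NHS and 0.2 mg biotin-PEG-NHS in 64 µL of fresh 0.1 M sodium bicarbonate, pH 8.5. Spin briefly to clear bubbles and apply immediately.
4. Incubate in a dark, humid box for three hours to overnight, then rinse well with water and dry with nitrogen.
5. Test one beside a working slide, using 0.2 mg/mL neutravidin for five minutes and washing well before adding vesicles. A channel without neutravidin should stay nearly empty.

If the new batch fails while the working slide binds with the same neutravidin, suspect damp PEG powder or old aminosilane and replace them.

To save effort later, store the PEG as dry, single-use portions with desiccant at -20 °C. Finished slides also keep for a couple of months sealed dry at that temperature.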